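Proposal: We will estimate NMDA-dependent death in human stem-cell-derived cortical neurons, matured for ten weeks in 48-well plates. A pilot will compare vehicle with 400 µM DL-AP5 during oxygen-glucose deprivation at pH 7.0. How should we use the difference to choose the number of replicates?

Review: Your effect size assumes that the drug does one thing. An opposing action would shrink it, however often you replicated. Lake ecologists face this with BES, which inhibits methane-making microbes but can stimulate methane production, possibly by photosynthetic bacteria. Here, extra death through the acid-sensing channel ASIC1a could make a worthwhile experiment look hopeless, though in your cells that is only a suspicion.

Redesign the pilot first. L-AP5, half of your drug, potentiates ASIC1a near pH 7.0, so substitute 50 µM D-AP5. Glutamate potentiates it too, and even clean blockers can raise glutamate during deprivation and worsen death. Cross vehicle and D-AP5 with the presence and absence of 100 ng/mL psalmotoxin-1, an ASIC1a inhibitor, and calculate replicates from those four groups.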